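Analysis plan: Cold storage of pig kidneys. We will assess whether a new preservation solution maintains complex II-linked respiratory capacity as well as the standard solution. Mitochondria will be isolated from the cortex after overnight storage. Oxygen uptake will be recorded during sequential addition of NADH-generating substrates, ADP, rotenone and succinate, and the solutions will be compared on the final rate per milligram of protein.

The primary comparison will use only runs started with 10 mM glutamate and 2 mM malate, without α-ketoglutarate. Added α-ketoglutarate may restrain succinate oxidation even under rotenone, probably via oxaloacetate, making unequal solutions appear equivalent. Glutamate helps remove that inhibitor.

Because support for this effect comes from mouse brain, each kidney preparation will also undergo a separate α-ketoglutarate/malate run. We will report suppression of the succinate rate, 1 − (α-ketoglutarate run / glutamate run), and test whether the difference between solutions depends on the starting substrates. Suppressed rates will neither be rescaled nor used to claim equivalence.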